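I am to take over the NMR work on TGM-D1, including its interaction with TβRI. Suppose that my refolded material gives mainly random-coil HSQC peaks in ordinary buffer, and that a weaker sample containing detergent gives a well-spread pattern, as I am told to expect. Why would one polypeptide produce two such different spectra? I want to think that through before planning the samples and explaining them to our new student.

The behavior is real, but its cause is unsettled. After refolding from urea, TGM-D1 gives mostly random-coil peaks. At 20 μM in 10 mM CHAPS, it gives many dispersed peaks and roughly the expected number, with a few intense central ones left over.

The likeliest explanation is that folded molecules aggregate. A large particle tumbles slowly, so signals from its rigid residues broaden out of sight while mobile segments stay visible. I would then be judging the whole domain by its floppy parts. Alternatively, CHAPS may stabilize a fold that barely holds on its own. Recovering the peaks doesn't choose between these accounts, and my procedure is the same under either.

First, and above all, I'll dilute to about 20 μM, raise CHAPS stepwise to 10 mM, and record the HSQC before calling any batch disordered. I can't credit either change alone, so I'll make both. If a batch stays clustered, I'll examine its disulfides and refolding, and then the boundaries.

Second, I'll divide a detergent-free 20 μM sample, put 10 mM CHAPS in one half, and collect the same long acquisition on each. I shouldn't assume that a fold seen in detergent survives without it.

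Third, I'll look for binding from the receptor's side. Labeled TGM-D1 in CHAPS shows no significant perturbation by TβRI, yet unlabeled TGM-D1 without CHAPS weakens or erases most backbone peaks of labeled TβRI. Perhaps CHAPS impedes binding, and perhaps the receptor binds an aggregate, but nonspecific sticking could also account for the losses. I'll add 1.2 equivalents of unlabeled TGM-D1 to ¹⁵N-TβRI without detergent and measure intensities along with shifts. A parallel tube will get TGM-D3, which leaves TβRI unperturbed.

I'll present aggregation to the student as the leading hypothesis, keep the construct, and book the dilute CHAPS spectrum first.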